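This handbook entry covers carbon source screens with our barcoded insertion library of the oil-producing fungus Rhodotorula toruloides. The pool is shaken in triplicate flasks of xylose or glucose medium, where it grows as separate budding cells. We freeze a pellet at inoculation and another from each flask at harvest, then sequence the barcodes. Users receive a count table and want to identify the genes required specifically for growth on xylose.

1. Keep the liquid cultures. Flask screens can become unreliable when a fungus forms mycelium, possibly because chance advantages persist in hyphae that never separate and remix. Such molds are better grown on agar and sampled as new conidia. This organism buds into separate cells, so that concern does not apply.
2. Mix each flask before sampling, and harvest both sugars after similar numbers of doublings. The pellets then represent their populations and have had comparable opportunities for selection.
3. Discard poorly counted barcodes and insertions at the extreme ends of coding regions. The former give unstable ratios, and the latter may leave the gene functional.
4. Divide counts by sample totals, calculate log2(harvest fraction/inoculation fraction), and average within genes. This adjusts for sequencing depth and combines independent insertions.
5. Require depletion on xylose relative to both the inoculum and glucose, because generally sick mutants decline on either sugar.
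6. Inspect replicate correlations and known xylose pathway mutants, since positive controls alone cannot establish overall precision. Retest important hits individually to confirm their phenotypes.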